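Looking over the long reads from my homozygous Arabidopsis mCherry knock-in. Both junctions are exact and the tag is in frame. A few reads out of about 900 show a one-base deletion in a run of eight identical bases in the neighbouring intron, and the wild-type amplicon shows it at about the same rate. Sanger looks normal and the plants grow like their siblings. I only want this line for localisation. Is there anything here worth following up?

No, the line looks good, and I'd go ahead with imaging. One-base deletions in a run of eight identical bases are a routine error of long-read sequencing and PCR slippage. Seeing them at the same rate in the wild type tells you they come from the method, and a real inherited allele would appear in roughly half or all of the reads. With exact junctions, an intact frame and normal Sanger traces, there is no reason to resequence.

For the first session, take five- to seven-day-old seedlings and grow untagged siblings on the same plate. Excite at 561 nm and collect at about 580 to 630 nm to keep most chlorophyll fluorescence out, imaging both genotypes with identical settings. Roots are the easiest place to start if the gene is expressed there. Native expression is often much dimmer than a 35S fusion, so try a sensitive detector and line averaging before turning up the laser.

Bear in mind that mCherry survives in the vacuole, so a diffuse signal there can reflect normal turnover of the fusion. If the pattern is unexpectedly vacuolar, or spread through the cytoplasm and nucleus, an anti-RFP western will show whether you are looking at full-length protein or free tag. Otherwise, a marker for the expected compartment is all you need to support the localisation.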